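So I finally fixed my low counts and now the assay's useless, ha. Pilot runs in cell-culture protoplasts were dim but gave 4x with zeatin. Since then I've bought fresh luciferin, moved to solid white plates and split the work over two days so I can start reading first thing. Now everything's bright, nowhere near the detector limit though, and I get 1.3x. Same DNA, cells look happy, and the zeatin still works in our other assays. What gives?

My bet is the two-day split, assuming the cells now rest overnight after transfection. The reporter is expressed without hormone, so by morning accumulated luciferase is probably masking the response, even in cells that still respond well. Adding 300 counts to a background of 100 gives 4x, but adding them to 1,000 gives 1.3x, and dividing by each well's baseline won't undo that. Fresh luciferin and white plates should brighten treated and control wells about equally, leaving the ratio alone.

Transfect in the morning, add luciferin about six hours later, record a baseline for an hour, then add zeatin. Follow the same wells to their peak, often one to two hours later for a fast promoter. This should still be brighter than your pilots.

The other candidate is the plates glowing, since white plastic phosphoresces after light exposure and that added background squashes ratios. Check this by reading wells with medium and luciferin but no cells. If they're a sizeable fraction of your controls, keep the plate in the dark for ten minutes before reading and subtract the blank.

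To confirm it's the timing, split one transfection and compare rests of four, six and eight hours with overnight. If zeatin now sits on the cells overnight, include that too, as you may also be reading after the peak. Give each its own solvent control, and keep the new plates and luciferin throughout. Choose the rest that best separates zeatin from control relative to replicate noise, even if it's dimmer.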